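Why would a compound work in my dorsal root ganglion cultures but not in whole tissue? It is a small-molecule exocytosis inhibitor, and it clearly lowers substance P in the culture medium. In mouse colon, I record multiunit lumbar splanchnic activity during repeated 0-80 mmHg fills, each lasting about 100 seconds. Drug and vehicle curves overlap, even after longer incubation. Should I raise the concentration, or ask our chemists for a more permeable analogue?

Overlapping curves arise when the stimulus excites the endings mechanically but releases too little peptide to add to their firing. Your fills probably do just that, so even complete inhibition of release could be invisible. Substance P becomes important during sustained distension to high pressure, where it accounts for something like a third of the response.

Before changing the chemistry, slow the pump to 1 mL/h, with atropine and nifedipine in the bath (10 µM each). Take two matching baseline ramps, stopping at 40 mmHg. Give each colon inhibitor, vehicle or 10 µM aprepitant, and leave it on during one ramp to 120 mmHg. That should take about 10 minutes, so time a pilot. Subtract resting firing, divide by the peak increase on the second baseline ramp, multiply by 100, and compare curve areas.

This is not widely validated, which makes the aprepitant group essential. If blocking NK1 receptors does nothing, your assay still cannot judge the inhibitor. Keep your existing data, because inhibition restricted to long ramps would fit a peptide mechanism.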